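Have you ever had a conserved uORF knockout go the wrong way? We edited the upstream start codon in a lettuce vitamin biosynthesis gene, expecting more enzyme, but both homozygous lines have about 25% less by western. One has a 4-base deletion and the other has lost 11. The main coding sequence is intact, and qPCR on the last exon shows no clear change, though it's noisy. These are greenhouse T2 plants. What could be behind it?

I don't do bench work myself, but my first suspect is a remaining or newly created upstream start whose ORF now overlaps the main start. Your deletions shift the frame differently, so translate both edited leaders in all frames, including near-cognate starts, especially if this is GGP.

Next, 25% is within western and greenhouse variation. Repeat with six plants per line and wild-type segregants, harvested together, using total protein normalisation, and measure ascorbate too. The deletions could also disturb splicing or RNA abundance, so sequence RT-PCR products across the leader.

The best discriminator is a dual luciferase assay comparing wild type, both deletions and a start codon substitution. If only the deletions lower output, screen more alleles or base edit. If all three do, the uORF may help ribosomes bypass another inhibitory start.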